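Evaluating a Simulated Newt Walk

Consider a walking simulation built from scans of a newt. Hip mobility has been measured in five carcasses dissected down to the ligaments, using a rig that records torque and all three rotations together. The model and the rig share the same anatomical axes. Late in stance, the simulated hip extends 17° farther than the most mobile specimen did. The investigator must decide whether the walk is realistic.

The customary test rejects any pose outside the cadaver range, on the grounds that removing muscle only frees a joint. Its flaw is that real walking can fail it. A few cautiously loaded joints do not represent every individual, however good the rig. Expect that specimens may differ by 40° or so, and that a living hip may pass them all by around 20°. These sizes rest on little evidence and are not fixed allowances.

The best test is to record walking newts with biplanar X-ray video and compare bone poses throughout the stride. Meanwhile, list each specimen's endpoints, since equally wide ranges can be offset. Examine the stopping torque and sampling near full extension. Find the angle from the disputed orientation matrix A to the nearest sampled one B, using arccos((trace(AᵀB) − 1)/2), and set it beside the variation among specimens. Run the simulation with both measured and widened limits.

If excess and variation are comparable, report the walk as unconfirmed but not excluded. Reserve rejection for overlapping bones, dislocation, or an excess far beyond plausible variation.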